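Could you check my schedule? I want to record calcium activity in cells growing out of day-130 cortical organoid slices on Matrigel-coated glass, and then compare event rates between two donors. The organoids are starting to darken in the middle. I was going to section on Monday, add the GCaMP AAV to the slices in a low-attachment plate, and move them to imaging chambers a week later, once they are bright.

Reverse the order, because a week afloat can stop slices attaching, leaving you no outgrowth to record. Add the AAV to whole organoids 48 hours before sectioning, which labels cells near the rim. With the chambers already coated, cut, allow only 1–3 hours of incubator recovery, and plate straight away. Tolerate the dark middles, since dead tissue usually drops out and the surviving ring sprouts within about four days. The evidence for this timing is only qualitative, so check any longer hold against freshly cut slices from that batch.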